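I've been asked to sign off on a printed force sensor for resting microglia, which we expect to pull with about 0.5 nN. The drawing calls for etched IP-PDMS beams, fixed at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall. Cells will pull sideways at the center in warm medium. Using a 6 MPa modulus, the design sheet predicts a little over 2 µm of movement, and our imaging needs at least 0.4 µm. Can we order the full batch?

The whole margin rests on a calculated stiffness. In liquid, beams like these are roughly eight times stiffer than k = 192EI/L³ predicts, at around 0.002 N/m. So I should expect 0.5 nN to move one about 0.25 µm, which is below our limit.

Nonlinear finite elements would still promise about three times too much movement. A measurement in air would mislead me the other way, since dry beams read about six times stiffer than immersed ones.

I need prototypes measured in medium. I'll print this design and some longer versions at the substrate edge, etch them as usual, and mount them at 90° so an atomic force microscope pushes in the direction the microglia will pull. With a calibrated tipless cantilever of stiffness k_c, within threefold of the beam's, I'll record slow force curves on rigid substrate and at midspan. Then k = k_c/[(S − 1)cos²θ], where S is the rigid slope over the beam slope and θ is the cantilever tilt.

Those ratios aren't established for longer beams, so each version gets its own measurement. I'll hold the order until one has a wet stiffness comfortably below 0.00125 N/m.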